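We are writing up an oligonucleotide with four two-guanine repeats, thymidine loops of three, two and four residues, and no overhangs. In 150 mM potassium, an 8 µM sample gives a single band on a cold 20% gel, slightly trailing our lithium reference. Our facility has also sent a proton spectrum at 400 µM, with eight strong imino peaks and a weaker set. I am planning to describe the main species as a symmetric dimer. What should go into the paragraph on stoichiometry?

Hold back the dimer claim, because a monomer could produce both observations. Two tetrads in one strand give eight imino peaks, and anticlockwise lateral loops can retard that strand into the multimer region of a gel. Your loops fit that fold, though precedent is limited and confirming it requires two-dimensional NMR.

Assign each set of peaks separately:

1. Read the shifts you already have. Several exceeding 12.0 ppm argue for a monomer, while a set concentrated below 11.7 ppm argues for a multimer.

2. Change the solvent to D2O. Immediate loss fits a two-tetrad monomer, and signals remaining next morning imply buried multimer tetrads.

3. Cut potassium tenfold in one aliquot and DNA tenfold in another. The set that becomes relatively stronger is monomeric.

4. Look for melting hysteresis, a sign of multimers, at 8 µM and 295 nm, ramping both ways at 0.2°C per minute.

Your spectrum used fifty times the gel's concentration. Since the dimer-to-monomer ratio equals the association constant multiplied by free monomer concentration, a minor dimer there could be invisible on the gel. Write a separate conclusion for each concentration.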